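Whatever you fasten to a protein takes up room, sometimes room that it needs for only part of its work.

Give the A2A adenosine receptor a large tag on its cytoplasmic end, and an antagonist binding assay will tell you all is well. Yet agonists become much less potent, probably because the G protein has trouble coupling.

Put fluorescent tags on fission yeast's spindle motors, and spore counts are just as comforting. Watch the first meiotic division, though, and you can find misshapen spindles. Both checks are accurate, and both miss the damage.

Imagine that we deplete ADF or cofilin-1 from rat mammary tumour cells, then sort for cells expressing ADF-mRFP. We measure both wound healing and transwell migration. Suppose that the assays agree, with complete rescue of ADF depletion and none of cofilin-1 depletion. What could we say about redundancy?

Both assays use the same tagged molecule, so they would share any handicap. Self-rescue is our spore count, and covering for cofilin may be our meiosis. We risk announcing a difference between paralogs that belongs to the construct.

Indeed, untagged ADF can rescue both depletions in these cells while the fusion rescues only its own, though we don't know exactly why. For now, write that tagged ADF failed and native ADF remains untested in your experiment. Then repeat both rescues with untagged, knockdown-resistant ADF and cofilin-1, blotting them beside the fusion. Self-rescue never excuses you from that repeat before claiming non-redundancy.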